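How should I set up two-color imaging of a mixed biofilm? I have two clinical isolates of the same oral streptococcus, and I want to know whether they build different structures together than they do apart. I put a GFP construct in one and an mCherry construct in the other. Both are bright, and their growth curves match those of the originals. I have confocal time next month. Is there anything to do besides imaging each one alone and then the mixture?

Best answer: Yes. Make the other two strains, and look at all four before deciding which pair to mix. At present, each isolate has only one color, so you cannot separate its own behavior from an effect of its construct. An mCherry construct can turn a lawn-forming Streptococcus mutans isolate into one that aggregates, while leaving another isolate's architecture unchanged. Matching growth curves, crystal violet readings or plate counts cannot rule this out, because the same number of cells can be arranged very differently.

1. Calling your isolates A and B, complete the set of A-GFP, A-mCherry, B-GFP and B-mCherry.
2. Grow each separately, alongside both unlabeled parents, in at least three independent experiments.
3. Apply one spectrally separate counterstain to all six, and include fluorescent dextran during growth to show glucan. Take stacks at five or more sites per sample. Compare lawn versus aggregate form, coverage, aggregate size and thickness.
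4. Drop any strain that consistently differs from its parent by more than replicates differ from each other. When the green and red versions disagree, the parent settles it. GFP is not automatically harmless.
5. Pick colors from what remains. If mCherry changes only B, use A-mCherry with B-GFP. If everything passes, run both reciprocal mixtures and confirm that the arrangement follows the isolate. Never average in a pairing that contains an altered strain. If no pair survives, try another reporter or vector.
6. Grow your chosen strains alone and mixed 1:1 at the same total inoculum. Measure each one's height, volume per area and overlap with its partner, using side views as well as projections. Its reference is the identically labeled strain grown alone.

The evidence for this artifact is thin and qualitative, and another part of the construct, such as the resistance marker, could be responsible. That is why I would test mCherry rather than ban it. The parent comparisons and reciprocal mixtures are sensible, though untested, precautions.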